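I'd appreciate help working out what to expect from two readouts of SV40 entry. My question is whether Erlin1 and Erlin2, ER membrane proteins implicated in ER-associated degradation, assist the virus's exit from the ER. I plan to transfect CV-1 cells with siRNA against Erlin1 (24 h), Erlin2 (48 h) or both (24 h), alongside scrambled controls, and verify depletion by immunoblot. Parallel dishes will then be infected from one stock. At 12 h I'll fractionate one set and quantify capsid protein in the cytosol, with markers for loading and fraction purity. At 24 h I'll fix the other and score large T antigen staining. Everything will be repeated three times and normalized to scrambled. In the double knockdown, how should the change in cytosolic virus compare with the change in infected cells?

Let's draw the route: cell surface, endosome, ER, cytosol, nucleus, T antigen. Our 12 h fractionation samples the step just after ER exit, before appreciable new capsid synthesis, and our 24 h stain samples its downstream consequence. If the Erlins assist exit, both should fall.

Now we ask whether dividing by scrambled cancels everything else. The double knockdown and its 24 h control share virus stock, transfection timing and handling, and the markers check recovery and ER leakage. The Erlin2 single knockdown needs its own 48 h control, but that doesn't affect this comparison. What may not cancel is the shape of each response. Capsid signal is roughly proportional to particle number on an unsaturated blot, whereas a cell scores positive only once. Halving delivery would take 25% positive cells to about 13%, but 90% only to about 68%. With the control below roughly 30%, that distortion is small. Otherwise, we can compare using −ln(1 − fraction positive).

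We should also consider that losing quality-control proteins could stress the ER, which scrambled cells wouldn't experience. To explain a large drop, that stress would have to disrupt trafficking or translation substantially. This seems unlikely after a short, partial depletion of factors serving a limited set of substrates. BiP levels and XBP1 splicing offer an easy check, and a translation block alone would lower T antigen while sparing incoming cytosolic capsid.

So, if the hypothesis holds, we expect cytosolic virus and infected cells to fall together by broadly similar proportions, probably more than in either single knockdown if the Erlins overlap in function. Exact agreement isn't required, since most particles never initiate infection. That pattern, with normal ER arrival, would support a role in ER exit. Reduced infection with unchanged cytosolic virus would point to a later step.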